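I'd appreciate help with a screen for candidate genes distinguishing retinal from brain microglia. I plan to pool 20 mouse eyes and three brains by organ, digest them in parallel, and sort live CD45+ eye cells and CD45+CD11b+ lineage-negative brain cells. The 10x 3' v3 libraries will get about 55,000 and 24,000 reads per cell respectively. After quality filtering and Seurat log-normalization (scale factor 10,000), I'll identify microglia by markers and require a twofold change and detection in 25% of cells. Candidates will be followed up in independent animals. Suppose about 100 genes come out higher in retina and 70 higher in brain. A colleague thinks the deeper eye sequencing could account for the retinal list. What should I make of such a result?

The 10x method counts unique molecules, so 2.3 times the reads yields less than 2.3 times the counts, and Seurat then divides by each cell's total. Extra depth therefore reduces dropouts while leaving a gene's average share of transcripts about the same. It could lift some weakly expressed genes over your 25% detection cutoff, but those still need a twofold difference after normalization, which depth will not systematically supply. Nor would better detection in the eye explain 70 genes being higher in brain.

Depth may change a few borderline entries, but is very unlikely to account for the retinal list. Take both lists into your independent animals as reasonable candidates, starting with well-expressed genes showing the largest changes.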